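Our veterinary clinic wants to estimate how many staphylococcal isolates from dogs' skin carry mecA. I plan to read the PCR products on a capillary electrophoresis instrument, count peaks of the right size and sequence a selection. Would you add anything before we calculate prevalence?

Add a measurement of copies per genome. Enterotoxin PCRs in coagulase-negative staphylococci can give correct products from template a thousand to millions of times below carrier levels, sometimes despite repeated restreaking. Your mecA assay might too.

Run duplicate mecA and single-copy tufA qPCRs on 100 ng of DNA, with clean negative controls. Compare each mecA-to-tufA ratio with a verified carrier's, treating a thousandfold shortfall as a likely trace. The separation may be less tidy for mecA, so sequence the genomes of doubtful isolates. Count those with carrier-level abundance or mecA in the genome.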